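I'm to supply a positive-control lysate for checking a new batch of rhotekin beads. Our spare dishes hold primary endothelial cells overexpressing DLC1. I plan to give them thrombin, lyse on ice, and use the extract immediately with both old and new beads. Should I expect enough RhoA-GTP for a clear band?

The obvious worry is GTP hydrolysis during storage, but this extract goes straight onto the beads.

What gives me pause is taking one total from compartments that respond differently, which can bury a strong effect. Neurons firing at opposite phases of a stimulus similarly look unresponsive once their spike timings are averaged. In my cells, DLC1 can block Rho activation at the basal membrane without the lysate showing it.

That would mislead me if I were asking whether DLC1 inhibits Rho. But I'm testing beads, and they encounter only the total, which thrombin still raises efficiently in these cells.

So I expect a clear band with the old beads, and with the new ones if they're good. I'll split the lysate equally, use matched bead amounts, and blot them side by side.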